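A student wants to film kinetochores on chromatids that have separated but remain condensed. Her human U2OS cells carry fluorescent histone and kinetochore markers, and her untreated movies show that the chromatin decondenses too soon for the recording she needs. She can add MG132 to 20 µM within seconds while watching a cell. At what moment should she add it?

Start from the two events that decide the outcome. Securin destruction permits separation, and loss of the remaining cyclin B permits exit. Proteasome inhibition must take hold between them.

A drug added at time A, with lag D, acts at A + D. To act at about onset, T, it must therefore be added at A ≈ T − D.

When D is long, addition must precede any visible cue. This happens in Drosophila S2 cells, where one doses many metaphase cells and keeps those separating about 30–60 minutes later.

Her cells are U2OS, however, in which 20 µM MG132 acts quickly enough that A ≈ T. The obvious timing is right. She should watch a metaphase cell, add the drug as its sisters part, and leave it in. Addition 1–2 minutes earlier also works, but 1–2 minutes afterwards is too late.

She should then confirm that the chromatids stay apart and condensed, without nuclei reforming, long after untreated cells exit, and compare her kinetochore findings with untreated anaphases.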